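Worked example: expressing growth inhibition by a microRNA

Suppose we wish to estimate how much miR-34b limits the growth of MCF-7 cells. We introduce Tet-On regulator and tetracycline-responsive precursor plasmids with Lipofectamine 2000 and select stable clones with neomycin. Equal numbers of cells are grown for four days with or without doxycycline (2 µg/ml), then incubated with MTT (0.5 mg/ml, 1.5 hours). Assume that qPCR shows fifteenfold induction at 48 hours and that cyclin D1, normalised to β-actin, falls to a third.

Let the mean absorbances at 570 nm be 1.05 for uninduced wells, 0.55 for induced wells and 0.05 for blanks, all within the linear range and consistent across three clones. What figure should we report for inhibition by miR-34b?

Subtracting the blank leaves 1.00 for uninduced wells and 0.50 for induced wells. What that halving means depends on what the cells experience over the four days.

An induced cell begins transcribing the precursor within hours. Mature miR-34b accumulates over the next day or so, cyclin D1 declines, and the cell lingers in G1 while its uninduced counterpart keeps dividing. Doxycycline decays in medium, so induction could in principle fade before the reading. However, even with a rough half-life of one to two days, 2 µg/ml leaves enough to sustain substantial induction for most of the run, and mature microRNAs commonly persist for days. Divisions already missed also remain visible in the final cell number.

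The same cell also experiences doxycycline as a drug. At roughly 4 µM, it can partly inhibit mitochondrial translation, gradually shifting metabolism towards glycolysis. A cell in glucose-rich medium can largely compensate, and much of its MTT reduction relies on NAD(P)H outside mitochondria. Marked growth arrest generally requires higher concentrations. To explain the result, the drug alone would have to halve the signal and remove two thirds of cyclin D1, which is unlikely at this dose, whereas both changes fit fifteenfold induction of a microRNA that restrains the G1 transition. A small contribution is plausible: if the drug alone lowered the signal by 10%, the microRNA's effect would be 1 − 0.50/0.90, or about 44%. Agreement among clones cannot measure that contribution, but regulator-only cells with and without doxycycline would, and are more likely to trim the estimate than overturn it.

The figure to report is therefore 100 × [1 − (0.55 − 0.05)/(1.05 − 0.05)] = 50%. It should be described as approximately 50% growth inhibition on miR-34b induction, measured by MTT at four days relative to uninduced cells.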